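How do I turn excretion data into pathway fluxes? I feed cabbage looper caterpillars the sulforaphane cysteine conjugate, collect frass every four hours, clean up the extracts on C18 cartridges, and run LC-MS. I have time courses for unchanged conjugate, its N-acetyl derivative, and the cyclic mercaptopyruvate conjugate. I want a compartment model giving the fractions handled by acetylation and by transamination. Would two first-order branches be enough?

The cyclic mercaptopyruvate peak in a cleaned-up sample can include material made during cleanup. Its 4-amino analogue, which still carries the cysteine nitrogen, converts to it spontaneously. Your model could fit beautifully while crediting transamination with another reaction's output.

Before fitting, run freshly collected frass as a crude extract, with undosed controls. In negative mode, look for 295.025 eluting ahead of 296.009. Compare the same extract after the cartridge, watching for the first peak to shrink as the second grows.

Then feed the [¹³C₃,¹⁵N]cysteine conjugate. Both products should move to nominal 299, distinguishable by retention time. A four-dalton gain in the earlier one shows nitrogen retention and suggests oxidation to an imine. Check tissue extracts for oxygen or keto acid dependence before naming that branch.

If the analogue appears, model it as an intermediate and state that hydroxy amounts may include converted precursor. You cannot borrow a correction factor, since the conversion rate and the share formed in vivo are unknown. The evidence comes from one beetle species, and your caterpillars might use either route or both.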